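A protein supplied in great excess can conceal distinctions that matter at ordinary levels. In mice, an improved cancer vaccine antigen can tie with the original when both are delivered by a potent vector, yet win in a weaker format. Even diluting the vector may not separate them, possibly because each cell reached still makes ample antigen.

Likewise, overexpressed TRPM6/TRPM7 ion channels reportedly resist inhibition by magnesium-ATP, although native channels in placental stem cells are substantially inhibited. The reason is unresolved, but in both cases an effect disappears under strong expression.

Consider a worked case.

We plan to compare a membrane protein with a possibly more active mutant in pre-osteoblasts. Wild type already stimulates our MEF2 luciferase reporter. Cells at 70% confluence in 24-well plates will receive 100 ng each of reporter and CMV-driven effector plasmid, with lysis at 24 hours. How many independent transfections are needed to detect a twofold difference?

The calculation assumes that the difference survives a day of forced expression. Yet abundant protein can push a response to its limit, allowing a weaker version to catch up. The CMV plasmid corresponds to the potent vector, and the variants to the two antigens. As with the channels, a missing effect could be mistaken for native behaviour. Even a threefold gap can close by 24 hours, probably through saturation, and replication cannot reopen it.

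Choose the conditions before the sample size. Unlike vector dilution, lowering the plasmid dose can work here, as can reading early, even though signalling is indirect. Pilot lysis at about 9 hours, alongside a 24-hour series doubling from 6 ng of effector at constant reporter and total DNA. Select a condition where both variants exceed the neutral control and are still rising, confirm equal abundance by immunoblot, and calculate replicates from the variance there.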